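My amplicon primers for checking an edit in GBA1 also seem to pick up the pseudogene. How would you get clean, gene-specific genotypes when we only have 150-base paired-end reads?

I'd use nested PCR, first amplifying a long fragment specific to GBA1, then a short amplicon around the edit. The specificity comes from the first round, so your reads needn't distinguish the gene from GBAP1, and your current primers may work for the second.

- Choose outer primers whose 3′ ends sit on differences between the two loci, or use a published GBA1 long-range pair. The 55 bp segment in exon 9 that the pseudogene lacks is a useful anchor if it is within reach. Check both primers with Primer-BLAST.
- Run about 25 to 30 cycles with a long-range proofreading polymerase and 50 to 100 ng of intact genomic DNA. Use an annealing gradient and generous extension times, since incomplete products can form chimeras between the loci.
- Gel purify the band, or dilute a clean product about 1:1,000, then run 10 to 15 inner cycles. This keeps leftover genomic DNA from bringing the pseudogene back.
- Keep the inner amplicon around 180 to 250 bp so the reads overlap. Include a distinguishing base if possible, to measure pseudogene carryover.

Before ordering anything, align your current amplicon against both loci. If it covers at least two reliable differences besides the edit, you may be able to rescue the existing data by merging pairs, assigning them to each locus and discarding ambiguous reads. CRISPResso2 accepts both references. Never assign reads using the edited base, because several GBA1 variants, including L444P (p.Leu483Pro), match the normal pseudogene sequence.

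Run unedited parental DNA alongside to confirm specificity and check for existing variants at your diagnostic positions. Also check whether the guide matches GBAP1, and genotype that separately if it does.

For final clones, or if results remain ambiguous, send the long product for nanopore sequencing to reveal gene conversion. Confirm apparent homozygotes with a copy number assay, because a deletion or recombinant allele can lose a primer site and disappear from the PCR.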